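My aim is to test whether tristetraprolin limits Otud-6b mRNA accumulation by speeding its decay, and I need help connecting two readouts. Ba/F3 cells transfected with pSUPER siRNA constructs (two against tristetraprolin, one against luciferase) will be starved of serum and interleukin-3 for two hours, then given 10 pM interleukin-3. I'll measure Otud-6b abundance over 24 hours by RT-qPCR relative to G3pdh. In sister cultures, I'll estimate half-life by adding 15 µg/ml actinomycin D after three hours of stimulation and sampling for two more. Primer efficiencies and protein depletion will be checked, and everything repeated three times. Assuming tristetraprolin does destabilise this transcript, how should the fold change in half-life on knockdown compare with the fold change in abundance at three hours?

Abundance reflects both synthesis and decay, whereas the actinomycin D chase isolates decay. At steady state with unchanged transcription, abundance is proportional to half-life. Reaching that state takes several half-lives, however, so a stabilised transcript gets there later.

Transfection or siRNA expression could affect decay, but your luciferase control undergoes both, so the shared effect is already in your baseline. Agreement between the two tristetraprolin constructs would also make an off-target explanation unlikely.

For constant transcription starting from little RNA, the fraction of the plateau reached at time t is 1 − 2^(−t/half-life). As an illustration, doubling the half-life from 30 to 60 minutes gives roughly 1.8 times as much RNA at three hours. Doubling it from one to two hours gives roughly 1.5 times as much.

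So both measures should rise, and if transcription continues steadily, the abundance change at three hours should be somewhat smaller than the half-life change, approaching it when both half-lives are short. Your time course will show whether that description fits. If transcription comes as an early burst and the RNA is already falling by three hours, the abundance ratio can exceed the half-life ratio: two hours of decay alone, at half-lives of 30 and 60 minutes, opens a fourfold gap. The two fold changes need not match to support your hypothesis, and the longer half-life is the direct evidence.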